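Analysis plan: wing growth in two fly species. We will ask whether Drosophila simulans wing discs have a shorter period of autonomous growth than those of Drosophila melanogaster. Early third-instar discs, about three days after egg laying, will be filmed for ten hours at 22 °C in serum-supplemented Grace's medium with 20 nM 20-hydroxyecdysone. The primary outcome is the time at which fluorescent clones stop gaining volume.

Add adenosine deaminase at 8.3 ng/ml from dissection onward, with vehicle-treated siblings for each species. The enzyme removes extracellular adenosine, which can suppress fly cell division, so stopping times in unsupplemented medium might merely rank tolerance of culture. We will plot hourly volume growth, ln(V₂/V₁)/(t₂ − t₁), and score late mitoses. Any plateau that the enzyme postpones will be classed as medium-dependent. A persistent plateau will prompt checks of phototoxicity, oxygen, compression and insulin signalling. Support is qualitative and comes from melanogaster, so we will pilot the dose in simulans.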